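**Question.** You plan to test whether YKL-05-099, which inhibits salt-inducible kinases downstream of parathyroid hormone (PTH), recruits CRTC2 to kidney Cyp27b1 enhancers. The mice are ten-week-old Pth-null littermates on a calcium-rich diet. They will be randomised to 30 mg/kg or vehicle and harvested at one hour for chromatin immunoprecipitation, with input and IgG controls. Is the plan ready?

**Model answer.** A lone inhibitor is given to whole animals, and such comparisons can merge the intended action with a second process feeding the same readout. In sea urchin embryos, for instance, excess Smad6 exaggerates the effect of blocking BMP signals, probably by blocking the related Nodal pathway too.

The corresponding concern is that YKL-05-099 can raise PTH, which itself recruits CRTC2. Findings vary between laboratories, so ordinary mice would call for a hormone time course and an unrelated inhibitor.

That route, however, requires an animal able to make PTH, and these mice lack the gene. No recruitment can be due to a PTH surge. Run the plan as written, dividing treated by vehicle signal at each enhancer.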